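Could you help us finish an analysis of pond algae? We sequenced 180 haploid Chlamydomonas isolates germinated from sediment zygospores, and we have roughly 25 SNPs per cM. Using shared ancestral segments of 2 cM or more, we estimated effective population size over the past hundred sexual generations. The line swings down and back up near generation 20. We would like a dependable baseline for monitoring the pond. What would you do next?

The usual first move is to discard short segments as noise, perhaps everything under 4 cM. That makes older estimates less reliable and leaves the long segments shared by offspring of one zygospore. Such segments, with ancestors under 1.5 generations back, can drive part of an IBDNe dip at generation 20 even when the caller is right.

First, use hmmIBD at 2 cM, and simulate a smooth history for 180 genomes at your recombination rate and marker density, recording genealogies.

Next, strip out true segments younger than 1.5 generations, plus overlapping calls in the same pairs. Fit both sets before and after. The dip may shrink substantially, but findings vary across labs, so confirm this for your alga.

You cannot apply that age filter to the pond isolates. Instead, divide pairwise shared length by total map length and thin out relatives at several thresholds extending through 25 to 50 percent. Tune this unvalidated substitute in simulation, because removing too many can exaggerate recent size.

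Use the overall trend as your baseline, and mark the swing as possibly artificial.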